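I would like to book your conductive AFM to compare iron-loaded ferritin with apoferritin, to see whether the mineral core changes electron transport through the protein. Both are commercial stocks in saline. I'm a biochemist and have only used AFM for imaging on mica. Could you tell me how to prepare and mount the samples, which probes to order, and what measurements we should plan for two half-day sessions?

I would adsorb each protein on fresh template-stripped gold and compare dry point sweeps at matched low force. Mica is insulating, so it won't work here.

Plan on reference particles too, because tip to substrate leakage can mimic conduction at heights up to about 20 nm. The limit is far lower on some setups, so we need to measure ours. Prepare separate chips with insulating particles, such as silica, and gold particles, spanning about 3 to 30 nm.

Exchange both stocks into about 10 mM ammonium acetate near pH 7, since saline leaves crystals. Size exclusion is best because it also removes aggregates, but a desalting column will do. Match concentrations by a protein assay, as the core distorts absorbance at 280 nm. Apply 10 to 50 µg/mL for ten minutes, rinse with ultrapure water and dry with nitrogen. Aim for separated molecules with bare gold between them, and check coverage by ordinary AFM beforehand. Glue each chip to a steel puck, bridge the gold to it with silver paint and confirm continuity.

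Order about ten platinum-coated probes of roughly 2 to 3 N/m, which can locate molecules in tapping mode before making contact. Softer ones, around 0.2 N/m, give better force control if we use force mapping. Avoid contact scanning, which sweeps protein aside.

Use the first session to establish conditions on both samples. Calibrate the probe, confirm conduction on gold, then sweep to ±0.5 V at about 2 to 5 nN, extending to ±1 V if needed. Try increasing loads up to about 20 nN on a few molecules to find the lowest giving stable curves. Expect dried heights below the native 12 nm, and apoferritin currents possibly below our noise. Run the references at the same settings to find the height above which only the gold particles conduct.

In the second, aim for 20 to 30 molecules of each, alternating samples with the same tip at steady, low humidity. Recheck gold regularly and reimage to confirm the molecules survived. Bring duplicate chips and a buffer blank, and treat molecules, rather than repeat sweeps, as your data points.

Record contact height with every curve, because apoferritin compresses more easily and a thinner gap can mimic better transport. Report current below our cutoff as indistinguishable from leakage. If the molecules move, anchor them on a short carboxyl-terminated thiol layer with EDC/NHS, accepting smaller currents.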